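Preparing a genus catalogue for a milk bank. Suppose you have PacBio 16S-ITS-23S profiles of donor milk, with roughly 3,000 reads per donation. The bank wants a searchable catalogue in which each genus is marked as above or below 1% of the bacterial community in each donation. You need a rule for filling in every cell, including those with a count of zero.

Hold off marking zeros as below 1%. This assay can return nothing for a plentiful genus, even one it finds in other donations, so depth cannot justify that entry. The supporting evidence is slim, and labs differ in whether they see it. Test your setup by taking duplicate mock communities containing the catalogue's genera from extraction to classification. If both recover all members near expected levels, use 3 divided by the read count as the limit for those strains. For a failed mock or an uncovered genus, enter "not detected by this workflow" until an independent assay supplies a limit.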